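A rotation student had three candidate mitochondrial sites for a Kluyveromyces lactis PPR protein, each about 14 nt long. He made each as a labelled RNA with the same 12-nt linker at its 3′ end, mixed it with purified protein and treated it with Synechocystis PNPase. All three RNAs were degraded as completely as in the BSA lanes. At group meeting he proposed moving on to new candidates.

Most people would start as he did, giving the enzyme a landing strip and looking for a stalled fragment. Yet PNPase launched from a linker may plough through a correctly bound protein, so these candidates remain open.

He should remake each RNA with at most one nucleotide after the site and a 3′ hydroxyl, then score full-length survival against protein alone, keeping BSA and adding a nonbinding RNA control. Tailed versions can serve later for Dis3 mapping. Because this behaviour is not seen in every lab, he should compare both designs and run gel shifts before dropping any site.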